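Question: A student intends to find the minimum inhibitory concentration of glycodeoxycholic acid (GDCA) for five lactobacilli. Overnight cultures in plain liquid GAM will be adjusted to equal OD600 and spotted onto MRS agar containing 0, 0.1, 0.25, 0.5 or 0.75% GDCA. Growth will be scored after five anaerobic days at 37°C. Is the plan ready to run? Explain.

Model answer: A long incubation with an additive raises the question of whether the medium will change physically. That spoils an assay when the measurement requires liquid to be withdrawn. For example, GAM broth with 0.1% GDCA can slowly solidify and halt OD600 sampling, although 0.05% GDCA, or 0.1% of its relative taurodeoxycholic acid, is usable for six hours.

Here the only broth sampled contains no GDCA. The cells meet it on a surface that is already solid, and are scored where they grow. The student should proceed with the full range, confirm growth on the bile-free plate, and record the lowest concentration that prevents each strain's growth.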